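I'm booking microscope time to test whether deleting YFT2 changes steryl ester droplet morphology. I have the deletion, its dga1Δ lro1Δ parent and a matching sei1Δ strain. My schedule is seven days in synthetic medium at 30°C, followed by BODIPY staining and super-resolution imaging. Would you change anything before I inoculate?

Yes, switch to 37°C and harvest after 24 hours. You don't need the week. Cells limited to steryl esters carry only a few small droplets at 30°C, where even sei1Δ looks mild, so you could overlook a role for YFT2. The warmer culture stores more ester and exposes seipin's mixture of tiny and supersized droplets. Run 30°C flasks alongside, make sure everything is alive and stationary, and compare complete size distributions. Believe "no effect" only if warming increases the parent's droplet count and gives a striking sei1Δ phenotype.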